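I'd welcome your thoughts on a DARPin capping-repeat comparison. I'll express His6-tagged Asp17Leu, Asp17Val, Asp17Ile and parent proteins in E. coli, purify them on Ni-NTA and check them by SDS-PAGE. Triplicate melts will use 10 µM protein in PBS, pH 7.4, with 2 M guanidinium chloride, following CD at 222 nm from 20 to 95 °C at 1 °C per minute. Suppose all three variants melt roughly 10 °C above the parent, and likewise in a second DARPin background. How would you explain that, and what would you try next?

Following the protein through your experiment, it folds in the cytoplasm, tolerates Ni-NTA purification well, and meets its first real challenge in 2 M guanidinium. If the parent partly unfolded while waiting for its melt, it would start from a different state than the variants. Stable DARPins generally remain folded under these conditions, however, and similar starting ellipticities with flat initial baselines would confirm that.

It then spends 75 minutes warming, and could lag behind equilibrium or aggregate once unfolded. Your difference might then reflect kinetics. But these small, soluble proteins have minutes within the transition, and guanidinium discourages aggregation. A differential artefact of 10 °C across three substitutions and two backgrounds is unlikely, and a cooling scan would readily check reversibility.

I would read this as real, transferable stabilisation of the N-terminal cap. Position 17 lies near the start of the cap's second helix, where it packs against the neighbouring repeat. Aspartate there pays a desolvation penalty, packs poorly and may be repelled by nearby acidic residues. Similar gains from Leu, Val and Ile, despite their different shapes and helix propensities, suggest that removing Asp and adding some hydrophobic contact matters more than a precise fit. Since 2 M guanidinium screens charges, simple long-range repulsion is probably the smaller contribution.

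Next, I'd compare Asn, Ala and Met to separate charge removal from packing, and run equilibrium denaturant titrations to quantify the gain. Then I'd take Asp17Leu into a useful binder, confirm affinity and monomeric state, and try combining it with a stabilised C-terminal cap.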